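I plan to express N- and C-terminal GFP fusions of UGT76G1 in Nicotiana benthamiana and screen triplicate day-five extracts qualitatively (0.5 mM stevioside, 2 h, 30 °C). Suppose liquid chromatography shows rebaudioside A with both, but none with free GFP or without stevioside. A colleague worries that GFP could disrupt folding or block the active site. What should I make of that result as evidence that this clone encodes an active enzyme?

Let's start with what the detector sees, which is a compound eluting as rebaudioside A. To make that from stevioside, something has to attach a glucose at a specific position, using UDP-glucose that the crude extract can supply. A small donor pool might limit the yield, but we're only asking whether product forms.

What else could give us that peak? A co-eluting leaf compound would appear without stevioside. Rebaudioside A contaminating the substrate, or made by a host glycosyltransferase, would appear with free GFP, where the leaves have also been through infiltration and protein expression. Both controls are blank. We would need both fusions to induce a host enzyme with just this activity while free GFP induced none, which is far-fetched beside UGT76G1 performing its known reaction. If our clone were inactive, the fusion extracts should look like the free GFP extract, and they don't.

Now let's take your colleague's concern. GFP can hinder folding or substrate access, but that would reduce the signal. It would matter if we had found no product, whereas here any impairment was too small to abolish activity with either construct. Some GFP might be cleaved off in the leaf, leaving untagged enzyme to do the work, but that enzyme would still be encoded by our clone.

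We can take this as good evidence that the clone encodes an active enzyme that converts stevioside to rebaudioside A. The screen doesn't tell us whether the fusions are as fast as the untagged protein, and your conclusion doesn't depend on that.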